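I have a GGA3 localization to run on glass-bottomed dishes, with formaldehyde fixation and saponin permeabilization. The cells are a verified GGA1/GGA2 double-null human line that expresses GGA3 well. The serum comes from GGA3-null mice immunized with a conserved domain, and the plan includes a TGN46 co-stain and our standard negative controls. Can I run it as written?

A serum against a conserved domain makes me ask who else in the family might answer to it. The host's tolerance wouldn't reassure me, since knockout mice can respond to paralogs that they still make. In cells with little GGA3 and plenty of GGA1, a handsome Golgi ribbon could be the wrong protein.

That substitution requires a paralog in the specimen, though. Mammals have three GGAs, and this line lacks two of them while making plenty of the third. Any antibodies able to recognize GGA1 or GGA2 have only GGA3 left to bind within the family, so adsorbing them out would gain me nothing. I'll fix, stain and image as written, with the controls already listed.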